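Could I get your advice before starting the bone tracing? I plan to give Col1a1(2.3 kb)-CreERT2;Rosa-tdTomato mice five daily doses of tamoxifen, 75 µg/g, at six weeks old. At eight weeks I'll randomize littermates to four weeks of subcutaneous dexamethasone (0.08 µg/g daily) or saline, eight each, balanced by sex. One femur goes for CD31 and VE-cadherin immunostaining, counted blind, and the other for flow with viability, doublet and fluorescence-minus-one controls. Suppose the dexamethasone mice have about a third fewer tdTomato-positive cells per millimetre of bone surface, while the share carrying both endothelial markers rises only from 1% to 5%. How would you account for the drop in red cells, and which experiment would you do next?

Your two drugs deserve a look first, because unequal labelling could mimic cell loss. Dexamethasone can suppress the Col1a1 promoter, but it doesn't activate ERT2, and it starts about nine days after the last tamoxifen dose, when recombination is largely finished. Thereafter tdTomato is expressed independently of Col1a1. Residual labelling is very unlikely to explain a third, and tamoxifen's own effects on bone are shared by both groups.

Digestion can leave endothelial fragments on red cells, which could matter at a few percent, so confirm double positives in confocal stacks. It cannot affect your section counts, however. Even genuine conversion is too small: 100 red cells become about 67, while double positives go from one to about three. That is two or three cells against 33 missing, and converted cells stay red, so they reduce the count only by leaving the scored surface.

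The likeliest explanation is glucocorticoid-induced osteoblast apoptosis, perhaps with reduced proliferation of the less mature labelled cells. I would next run a time course with a pretreatment baseline and harvests around days 3, 7 and 14, scoring cleaved caspase-3 or TUNEL, plus EdU, in red cells. Sample early because dead cells clear quickly, and count labelled osteocytes, flat lining cells and marrow cells separately to check for redistribution.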